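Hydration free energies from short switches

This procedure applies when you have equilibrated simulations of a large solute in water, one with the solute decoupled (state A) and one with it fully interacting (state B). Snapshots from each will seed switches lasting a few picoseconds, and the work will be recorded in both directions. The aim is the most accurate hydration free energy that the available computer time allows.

Drive the switches with enveloping distribution sampling (EDS), using negative s and a moving offset. Under linear coupling, water stays inside the growing solute and is forced out late, wasting work.

1. Retain soft-core Lennard-Jones and electrostatic interactions, because EDS does not replace their protection against overlaps.

2. Measure the mean μ and standard deviation σ of ΔU = U_B − U_A in each end state, with the energy definitions used for switching. These values set the whole path, so confirm that singular overlaps do not dominate them.

3. Define E(λ) = (1−λ)μ_A + λμ_B. This gives ΔU a target that travels steadily between its end-state means.

4. Choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), starting at α = −10. The sign is crucial. Negative s strengthens coupling whenever lingering water holds ΔU above the target, opening the cavity earlier. Positive s favors whichever state is already lower in energy and can create barriers.

5. With β = 1/kT, use U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))]. Change λ linearly in both directions. Include the changing offset in the work, since it is part of the potential.

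6. Tune α in pilots by comparing mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, against linear coupling. Values near zero reproduce linear coupling, while very negative ones narrow the intermediate distributions too much. Always run this check, because the molecular evidence covers only one force field.

7. Plot ΔU and nearest solute–water distances against λ. Reduced lag brings the two directions closer together.

8. Lengthen the switches if forward and negated backward work distributions barely overlap. Budget roughly 5–10 ps, since 1 ps is unreliable even with EDS.

9. Apply the Bennett acceptance ratio and add E(1) to the A-to-B estimate, because the path ends at U_B − E(1).

Expect little benefit for small solutes, charge-only changes or equilibrium hydration calculations.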